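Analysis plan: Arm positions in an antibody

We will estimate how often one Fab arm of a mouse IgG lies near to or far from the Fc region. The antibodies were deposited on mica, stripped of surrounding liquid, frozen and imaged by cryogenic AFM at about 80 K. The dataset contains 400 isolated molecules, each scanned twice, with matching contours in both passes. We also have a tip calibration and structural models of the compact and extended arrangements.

We will assign arrangements by conventional matching to static simulated images. That choice requires each molecule to hold one pose throughout its scan. Tethered or loosely adsorbed proteins in liquid can shift between lines, producing uneven borders that dominate a whole-image score and favor incorrect structures. Such data warrant a classifier and denoiser trained on simulations with line-by-line motion. Our antibodies are frozen onto the support and give the same contours on rescanning, so there is no such motion to model.

Each candidate will be rendered with the calibrated tip at the experimental pixel size. After leveling the background, we will search translations, in-plane rotations and tilts compatible with resting on mica. Each molecule will receive the label of the model with the highest pixelwise correlation.

Beforehand, we will test the procedure on noisy images simulated from structures excluded from the template library, merging any classes it confuses. We will fit the two passes separately and mark disagreements as unresolved. Class fractions will be reported with binomial confidence intervals, alongside the unresolved count.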